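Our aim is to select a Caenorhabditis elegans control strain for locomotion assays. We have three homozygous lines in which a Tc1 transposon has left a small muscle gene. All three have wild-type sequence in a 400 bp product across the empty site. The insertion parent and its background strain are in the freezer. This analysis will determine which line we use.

Each line will be sequenced in overlapping amplicons spanning the full gene, its promoter and at least 2 kb either side of the site, alongside both frozen strains. Normal-sized products will be included, and new variants will be verified by repeat amplification. Only a line without new changes will qualify. In flies, apparently clean P-element excisions can carry tiny indels 1–2 kb away, which escape both short reads and gels. That evidence is limited and may not extend to Tc1, so this comparison will check our worms directly.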